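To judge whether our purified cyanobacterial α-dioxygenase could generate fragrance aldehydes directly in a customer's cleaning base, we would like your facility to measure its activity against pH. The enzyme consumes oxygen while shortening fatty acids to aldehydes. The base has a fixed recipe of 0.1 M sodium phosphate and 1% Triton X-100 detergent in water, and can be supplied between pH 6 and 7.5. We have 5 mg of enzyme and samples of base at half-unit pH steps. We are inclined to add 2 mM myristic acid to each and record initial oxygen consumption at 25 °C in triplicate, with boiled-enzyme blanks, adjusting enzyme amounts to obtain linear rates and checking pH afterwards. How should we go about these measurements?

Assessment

Myristic acid is barely soluble in water, so the first question is whether 2 mM will disperse. Triton X-100 at 1% is about 16 mM, far above its critical micelle concentration of roughly 0.25 mM. That gives about eight detergent molecules per fatty acid, which should be enough to carry it in mixed micelles.

Those micelles raise the fatty acid's apparent pKa from about 5 into your working range, so changing pH will alter substrate charge and availability as well as the enzyme itself. The detergent may also affect the protein directly. This would confound a measurement of the enzyme's intrinsic pH optimum, but you are asking how it performs in this particular base. The recipe is fixed and you are testing the real thing, so those effects are properly part of the result.

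Could the substrate shift the pH? Phosphate at this strength has a pKa near 6.8, and even at the ends of your range it absorbs roughly 30 mM of acid per pH unit. Complete ionisation of 2 mM fatty acid would move it by less than a tenth of a unit, and your final reading would reveal anything larger.

Oxygen will run out before the fatty acid does, since air-saturated solution holds only about 0.25 mM at 25 °C. However, consuming the first tenth gives an easily measured 25 µM change, and adjusting the enzyme for linear rates keeps you in that early window. Myristic acid is saturated and will not autoxidise appreciably, while the boiled blanks cover sensor drift and background consumption by the base. Four pH values in triplicate with matching blanks make 24 runs, so even 50 µg per run would use only 1.2 mg.

I see no good reason to change your design, and am fairly sure it will answer your question. We should run it as you propose and report blank-corrected initial rates per milligram of enzyme against the measured pH.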